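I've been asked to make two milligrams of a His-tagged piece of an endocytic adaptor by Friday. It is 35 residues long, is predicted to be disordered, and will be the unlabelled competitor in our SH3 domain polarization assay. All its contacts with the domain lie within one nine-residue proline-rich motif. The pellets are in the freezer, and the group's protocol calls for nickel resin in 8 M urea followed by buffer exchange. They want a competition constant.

Is there anything here that urea could lastingly disarrange? That worry belongs to fragments that bind through two separated motifs, typically a firm anchor and a feeble second site. Local structure may hold those in position to bind together, and it may stay lost after the denaturant is gone, while the anchor makes everything look healthy. For such a fragment I would purify natively and check the second pocket specifically.

This one makes all its contacts within nine residues. There is no second motif to position, and an isolated short motif should tolerate denaturation. I'll follow the group's protocol.

I'll lyse in freshly made urea buffer, clear the lysate, bind to nickel resin, wash and elute. Then I'll dialyse into assay buffer, choosing a membrane with a cutoff low enough to retain such a small peptide, and measure the concentration. After determining the probe's dissociation constant with our current SH3 batch, I'll titrate the competitor and fit its constant. I see no reason to spend a pellet on a parallel native preparation.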